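About ten molecules of metal sulfide in a cell can be enough for the stain called autometallography. Yet unstained brain sections often contain metal when examined by laser ablation mass spectrometry, probably because the stain develops only certain inorganic deposits.

A short PCR target can also give false reassurance. It reveals papillomavirus integration into human DNA only when a break or deletion interrupts that particular stretch, so disruptions elsewhere pass unnoticed. Both tests work well on some versions of their target and overlook others.

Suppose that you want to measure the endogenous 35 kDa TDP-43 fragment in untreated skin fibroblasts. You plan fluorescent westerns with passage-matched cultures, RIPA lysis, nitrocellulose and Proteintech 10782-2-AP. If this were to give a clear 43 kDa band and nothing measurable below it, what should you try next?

Here too, one selective test must cover several forms, so a blank may reflect its reach. The antibody corresponds to the stain, and the fragment to the unstained metal. In neural cultures, this polyclonal can miss the fragment while detecting intact protein, so you might wrongly conclude that fibroblasts don't cleave it.

Unlike a PCR gap, this failure is unexplained and can't be predicted from a map, since the immunogen overlaps the fragment. Reports also conflict, and for fibroblasts on nitrocellulose it is only a suspicion. Test it directly.

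1. Run duplicate lanes and transfer to PVDF.
2. Probe one set with Abcam ab57105 at 1:1,000, overnight at 4°C, and the other with the polyclonal.
3. Inspect overexposed views, but quantify from data in which the band is unsaturated.
4. Adopt the antibody that gives a measurable basal band, which should fade after TDP-43 knockdown.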